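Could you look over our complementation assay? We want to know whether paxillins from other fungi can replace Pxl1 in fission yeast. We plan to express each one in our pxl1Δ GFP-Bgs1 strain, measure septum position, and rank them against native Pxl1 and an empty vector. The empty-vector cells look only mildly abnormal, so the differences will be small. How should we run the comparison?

Change the host to pxl1Δ with untagged Bgs1. GFP-Bgs1 partially rescues this deletion's sliding and septation defects, and reportedly another ring mutant too. Your mild baseline therefore probably understates Pxl1's contribution and could make weak replacements look adequate.

Stain with Calcofluor White and rank constructs by the fraction of septa more than 10% of cell length off center. Since suppression is known from just one fusion, run empty vector and native Pxl1 in both hosts. A smaller gap between those controls in the tagged host indicates suppression.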